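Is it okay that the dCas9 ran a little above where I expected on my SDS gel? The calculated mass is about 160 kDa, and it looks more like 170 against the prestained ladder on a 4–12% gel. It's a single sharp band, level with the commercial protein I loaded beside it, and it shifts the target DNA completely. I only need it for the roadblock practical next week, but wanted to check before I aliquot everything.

Yes, that's fine, so go ahead and aliquot it. Your protein runs level with the commercial one, gives a single sharp band and shifts the target completely, which is all the evidence you need.

An apparent 170 kDa against a calculated 160 is only about 6% off, well within the accuracy of SDS-PAGE. Prestained markers are approximate because the dye alters their migration, and their apparent sizes change with the running buffer. Large proteins are also closely spaced near the top of the gel, so 10 kDa is a very small distance. The commercial protein in the next lane is the better size standard.

I'd make single-use aliquots, one per group or session with about 20% extra, plus a few spares. Keep the protein concentrated and in its storage buffer. A typical one is 20 mM HEPES at pH 7.5, 150 to 500 mM KCl, 1 mM DTT and 10% glycerol. Snap-freeze the tubes and store them at −80 °C, or simply use −20 °C if it is already in 50% glycerol.

On the day, thaw it on ice and dilute it just before use, since dCas9 without its guide can aggregate in low salt. Load it with about a twofold excess of sgRNA for 10 minutes at room temperature, then allow 15 minutes with the DNA at 37 °C before starting transcription. For the clearest roadblock, use a guide that pairs with the non-template strand, so polymerase meets the PAM-proximal side, and include a no-guide lane to show the students the full-length transcript.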